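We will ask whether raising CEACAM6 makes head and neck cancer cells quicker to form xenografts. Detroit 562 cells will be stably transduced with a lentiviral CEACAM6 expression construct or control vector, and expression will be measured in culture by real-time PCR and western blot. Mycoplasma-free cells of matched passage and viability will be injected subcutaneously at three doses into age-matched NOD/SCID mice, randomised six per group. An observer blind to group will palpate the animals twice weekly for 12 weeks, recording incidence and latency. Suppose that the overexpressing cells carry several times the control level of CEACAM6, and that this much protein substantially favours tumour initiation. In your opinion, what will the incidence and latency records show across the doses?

I'll follow the CEACAM6 from construct to palpable lump. The integrated gene passes to daughter cells, and the western blot confirms that it yields protein. That protein sits on the surface by a GPI anchor, so some may be shed or lost at harvest, but the cells keep making it. Some cells will stay in the syringe and many will die under the skin. Handling losses should be similar between groups, while better survival after injection would be part of the effect I want to measure.

Could the construct be silenced, or unmodified cells take over? To erase the difference, most expression would have to disappear during the first days to weeks, when the graft establishes. That seems unlikely in a stable line with severalfold overexpression, particularly when selection favours the expressing cells. Later silencing would not undo an earlier take, and staining the harvested tumours would reveal it.

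Finally, the graft becomes a palpation date. If every mouse develops a tumour, incidence saturates, but latency still carries information. Checks every three or four days would hide only a small lead, and I would roughly expect a substantial advantage to be worth a week or more at limiting doses.

I therefore expect the overexpressing cells to form palpable tumours earlier, with higher incidence wherever the dose is low enough for some controls to fail. Latency should lengthen in both groups as dose falls. At the top dose, both may reach six of six with only a modest latency gap, while the lower doses should show the clearest separation.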